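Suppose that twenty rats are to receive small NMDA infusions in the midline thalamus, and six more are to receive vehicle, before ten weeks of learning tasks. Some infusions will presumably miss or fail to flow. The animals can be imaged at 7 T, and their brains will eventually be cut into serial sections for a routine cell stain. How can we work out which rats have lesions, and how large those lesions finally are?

Start with what generates each measurement. NMDA acting on tissue produces transient oedema, which is bright on T2-weighted images, whereas vehicle leaves only a trace. Substantial brightness an hour after surgery therefore shows that the drug has acted, and a faint or missing signal means that it probably has not. Sections would give this news ten weeks too late.

Any volume can be estimated from parallel slices as V = d × ΣA, where A is the outlined area and d is the spacing. Apply this to the bright region, using, for example, turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices.

Oedema can spread into tissue that will live, so V(scan) = k × V(final), with k averaging about five. Since k varies widely among rats, dividing by five cannot recover an individual lesion. Final size has to come from sections.

There, A depends on the visible border. Cresyl violet shows a diffuse one, and tracing it at low power gives about half the volume obtained with the neuronal marker NeuN. To use NeuN, block 40 µm sections, apply mouse anti-NeuN at 1:2000 for 18 hours at room temperature and biotinylated secondary at 1:500 for one hour, and develop with peroxidase. Outline the unlabelled zone on every fourth section, which makes V(final) = 0.16 mm × ΣA. Sample more densely when the coefficient of error is above 7%.

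These relationships vary from lab to lab, so scan the first few NMDA and vehicle rats at one and 24 hours, and trace adjacent sections blind with both stains. If the early scan separates lesioned from unlesioned rats, choose a cutoff and test it in new animals. If only the later one does, screen then, and if neither does, use histology alone. If the stains match at ten weeks, cresyl violet will do. If they diverge, confirm neuronal loss in the disputed rim at high magnification.

Unless the check redirects you, screen these rats at one hour and calculate final size from NeuN.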